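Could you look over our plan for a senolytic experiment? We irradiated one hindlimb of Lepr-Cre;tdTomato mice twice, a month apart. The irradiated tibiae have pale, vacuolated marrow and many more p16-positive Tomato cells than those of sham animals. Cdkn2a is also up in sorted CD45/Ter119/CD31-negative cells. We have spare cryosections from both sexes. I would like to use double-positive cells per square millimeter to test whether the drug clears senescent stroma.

Those vacuoles are probably adipocytes. Fat cells descended from Lepr-positive stroma keep Tomato, and their flattened nuclei pass easily for stromal nuclei. They could carry most of your p16, so a drug that merely reduced marrow fat would appear to clear senescent stroma. Your qPCR cannot resolve this, because most mature adipocytes are lost during dissociation and sorting.

Before dosing anything, stain the spare sections for p16, perilipin and LepR. Follow each positive nucleus through a z-stack to find its owner. Classify Tomato cells as adipocytes, perilipin-negative LepR-positive stroma, or other.

For every mouse and class, record total cells (N) and p16-positive cells (P) per marrow area. P divided by all positives shows where the signal lies, while P/N gives that class's rate. Compare N and P/N with shams, keeping the sexes apart.

If irradiation raises the stromal rate, make that your endpoint and report adipocytes alongside it. The expectation of mostly adipocytic signal rests on limited evidence from marrow ablation, so let your own sections establish the proportions after irradiation.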